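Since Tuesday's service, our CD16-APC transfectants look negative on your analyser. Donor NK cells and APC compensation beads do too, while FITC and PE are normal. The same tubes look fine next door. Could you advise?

My best bet is that the red laser is off, misaligned or mistimed following the service. Negative beads, normal FITC and PE, and good results next door put the fault in our analyser's APC detection, so your cells and antibody are fine.

We can separate the causes in about ten minutes by running QC beads and viewing every red-laser channel, uncompensated, against the pre-service report.

- If all red channels are blank or weak, we should check that the laser is enabled and emitting, then rerun the laser delay calibration. A wrong delay can erase the signal, and a change in sheath pressure can cause it. If neither helps, the engineer needs to check power, shutter and alignment.
- If only APC is affected, its filter or mirror may have been misplaced, or its detector left disconnected. We should check the bandpass, usually around 660/20, against the configuration.
- If the QC beads look normal, your settings may have been reset, so we should restore the APC voltage, check the channel assignment and redo compensation.

Please bring your APC beads and an unstained control so we can confirm the fix. Meanwhile, use the analyser next door, or stain with CD16-PE here. Treat any red-laser data collected here since Tuesday as unreliable, and avoid discarding transfectants on the strength of it.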